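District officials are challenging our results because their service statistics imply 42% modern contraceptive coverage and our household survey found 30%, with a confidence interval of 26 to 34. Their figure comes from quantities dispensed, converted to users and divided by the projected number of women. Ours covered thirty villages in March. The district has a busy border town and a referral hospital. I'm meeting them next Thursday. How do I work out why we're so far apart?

My best bet is that their figure counts clients from outside the district and treats supplies as users. The gap is too large for sampling error alone. Ask now for their spreadsheet by facility, method and month, and compare it with your results by method, using the same ages and marital status. Then check these in order:

1. Outsiders inflate the numerator. Tally addresses from a few months of hospital and border clinic registers, and remove the non-resident share. They would need to be about 29% of estimated users to explain everything.

2. Conversion overstates use. Excess condoms or pills suggest stock issued but unused. Excess implants, IUDs or sterilisations suggest that years of future protection were credited to one year. Recalculate using client dispensing and continuation rates.

3. The projection may miss border town growth. Try a recent enumeration or another population estimate.

4. Your survey may run low. If the thirty villages excluded the town, compare rural facilities only. Check weights and interview privacy too, since concealed use particularly affects injectables and implants. Even those methods can also go unmentioned if you asked only a general question about use. This doesn't hold everywhere, so check by privately re-asking a sample of reported non-users about each method by name for March.

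On Thursday, show how far each adjustment moves either figure, ideally having worked through it with their information officer first. Their data measure services delivered, while yours measure reported use among residents. If a gap remains, propose a joint month of recording client residence.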